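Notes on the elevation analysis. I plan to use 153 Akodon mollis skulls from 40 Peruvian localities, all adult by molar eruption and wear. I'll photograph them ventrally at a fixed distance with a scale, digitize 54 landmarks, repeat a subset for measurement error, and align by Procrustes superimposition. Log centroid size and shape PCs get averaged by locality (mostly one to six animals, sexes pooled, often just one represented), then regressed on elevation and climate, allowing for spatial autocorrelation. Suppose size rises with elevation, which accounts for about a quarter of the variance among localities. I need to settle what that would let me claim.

I first wonder whether uneven sex ratios could produce this trend. If locality means have a standard deviation of roughly 3% in size, a quarter of the variance implies about 5% change across the elevation range. Skull dimorphism in Akodon is generally slight, roughly a couple of percent in linear size. Even all females below and all males above would struggle to supply that change. Haphazard sex ratios would add under 1% scatter, against roughly 3–4% among individuals, so pooling mainly adds noise.

Age could contribute more, because skulls keep growing after the molars erupt. However, highland collections would have to be consistently older across many localities, and nothing here suggests that. The wear scores let me check cheaply. Small samples also make the means noisy, but that usually weakens a relationship.

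I could therefore claim that adult skull size increases with elevation among these localities, accounting for about a quarter of the variation in their means, provided the slope holds in the spatial model. Pooling sexes does not undermine that. The pattern is consistent with Bergmann's rule insofar as skull size tracks body size, but it does not identify cold as the cause or distinguish adaptation from plasticity.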